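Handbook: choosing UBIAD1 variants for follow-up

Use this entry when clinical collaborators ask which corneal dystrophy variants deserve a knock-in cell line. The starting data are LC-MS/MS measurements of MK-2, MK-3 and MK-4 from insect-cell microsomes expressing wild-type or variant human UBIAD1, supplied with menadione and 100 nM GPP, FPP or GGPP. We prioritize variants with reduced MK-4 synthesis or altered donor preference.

1. Check the buffer behind every rate. Customary magnesium supplements suppress wild-type GGPP use but enhance GPP and FPP use up to 30 mM, so mismatched buffers can imitate altered specificity.
2. Measure MK-4 in 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and no added MgCl₂. Wild-type output is highest without the metal supplement, which could push a weak variant below detection.
3. Test each protein and donor at 0, 0.1, 1, 10 and 30 mM MgCl₂, because variants need not respond like wild type.
4. Record 1 − (rate with added Mg²⁺ / rate without) for GGPP. This shows how much activity the buffer itself removes.
5. Shortlist variants only after comparing them with wild type in identical buffer and at each donor's optimum. Quote the magnesium so that collaborators know where the conclusion applies.
6. Confirm the magnesium response and pH optimum in each new preparation. Laboratories disagree on these trends, and purified enzyme at high GGPP can benefit from magnesium.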